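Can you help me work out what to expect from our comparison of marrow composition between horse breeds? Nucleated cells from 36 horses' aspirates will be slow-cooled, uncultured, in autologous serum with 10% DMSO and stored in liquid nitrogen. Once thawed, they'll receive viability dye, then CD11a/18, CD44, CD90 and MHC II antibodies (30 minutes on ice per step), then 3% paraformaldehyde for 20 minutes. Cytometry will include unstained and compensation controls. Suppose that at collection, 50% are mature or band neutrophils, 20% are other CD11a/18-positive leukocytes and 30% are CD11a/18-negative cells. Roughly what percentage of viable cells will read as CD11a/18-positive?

At collection, neutrophils and other positive leukocytes together make up 70% of the cells. The cytometer, however, will report antibody binding only among cells that remain intact and exclude dye after thawing, so 70% holds only if all populations survive about equally.

That is unlikely here. Slow cooling in 10% DMSO preserves mononuclear cells reasonably well, but mature and band neutrophils survive it poorly. Most will lyse, clump with released DNA or take up viability dye. Of 100 starting cells, losing the 50 neutrophils leaves 20 positive and 30 negative cells, giving 40% positive. If neutrophils survive at a tenth to a fifth of the rate of the others, the result is roughly 45 to 50%. These estimates assume similar recovery of the two remaining populations, and preferential loss of negative erythroid precursors would raise them.

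Dead neutrophils could also supply a misleading signal, because they can still bind antibody. A fixable amine-reactive dye applied before fixation will exclude them adequately. Propidium iodide or a similar noncovalent dye can redistribute after paraformaldehyde and blur the live gate. Unstained and compensation controls would not reveal selective cell loss. Even with no surviving neutrophils, there would be a convincing positive population from the other leukocytes, and the main clue would be depletion of live events with high side scatter.

The expected reading is therefore roughly 40% CD11a/18-positive among viable cells, perhaps up to 50% with some neutrophil survival. It describes the marrow fraction that tolerates freezing, so a real breed difference in neutrophil content could largely disappear. Comparing original composition requires staining fresh aspirates, or at least obtaining differential counts before freezing. If only frozen material is available, a fixable viability dye should be used and the results reported as post-thaw composition.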